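A hasty reader takes "no mites, eggs or pellets" to mean that a skin scraping holds no evidence of scabies. Yet the slide may carry severed legs and broken eggshells, which the checklist never asked anyone to record.

Likewise, plankton counters find the symbiont Richelia by its orange fluorescence. Inside some diatoms it shines red, for unknown reasons, and is missed on filters. Both searches are defined by one familiar appearance.

Exercise.

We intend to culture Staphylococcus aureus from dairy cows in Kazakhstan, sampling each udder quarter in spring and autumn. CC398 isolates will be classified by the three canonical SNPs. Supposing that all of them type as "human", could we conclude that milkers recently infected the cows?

Solution. This inference treats failure to match one form as exclusion of all forms, although unfamiliar ones give the same negative. The classic livestock lineage of Europe and North America corresponds to the whole mite or orange symbiont. Only it would be excluded, and milkers might be blamed for a long-established cattle strain.

China has a distinct animal-adapted CC398 clade that types as "human". Whether these cattle carry something similar needs checking. Crushing diatoms reveals symbionts, but here we need relatives for comparison. Build a core-genome tree including local cattle and milker isolates, Chinese animal genomes and international references. Clustering with animal isolates, together with missing immune evasion genes, would support animal adaptation. In China, tet(L) rather than tet(M) adds support, but derive farm markers locally.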